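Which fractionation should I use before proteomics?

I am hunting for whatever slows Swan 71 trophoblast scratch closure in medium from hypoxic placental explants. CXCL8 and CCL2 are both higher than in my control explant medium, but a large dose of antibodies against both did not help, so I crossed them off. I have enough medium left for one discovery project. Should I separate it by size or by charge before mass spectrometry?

Put those chemokines back on your list before fractionating. Trophoblasts appear to need some of each, so heavy blockade can itself slow them and conceal a rescue. Try removing just the surplus. Run twofold antibody steps from roughly 0.125 to 2 µg/mL, separately and combined, in scratches with both hypoxic and control media, including matched isotypes. Look for the lowest dose that restores closure to the isotype control level without slowing control cells. The evidence is limited, but if controls slow and nothing rescues, try lower and intermediate doses before paying for proteomics.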